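Dear student,

An anatomist who gets normal cell counts around the edge of a fish retina naturally trusts the centre too. Yet eye jelly can cling centrally and weaken staining, probably causing a serious undercount. A reagent's success on exposed material says little about covered material.

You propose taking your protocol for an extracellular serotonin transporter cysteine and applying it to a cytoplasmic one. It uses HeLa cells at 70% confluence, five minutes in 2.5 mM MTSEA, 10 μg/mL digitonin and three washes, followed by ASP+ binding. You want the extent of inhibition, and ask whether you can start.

You are also moving from an exposed target to a covered one, where poor delivery can imitate a weak response. Your extracellular cysteine is the retina's clean edge, and the new one lies beneath the membrane as central cells lie beneath jelly. You risk understating inhibition and deciding that modified protein still works.

The anatomist can remove the jelly, but you must keep your membrane, so find the right degree of opening first. Even millimolar MTSEA gives partial inhibition when detergent is insufficient. Try digitonin from zero to beyond 25 μg/mL, with 1 μM to 5 mM MTSEA at each dose. Use matched reagent-free cells to normalize and to verify that membrane binding survives. Then start your experiment at the lowest dose that preserves binding and gives maximal inhibition.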